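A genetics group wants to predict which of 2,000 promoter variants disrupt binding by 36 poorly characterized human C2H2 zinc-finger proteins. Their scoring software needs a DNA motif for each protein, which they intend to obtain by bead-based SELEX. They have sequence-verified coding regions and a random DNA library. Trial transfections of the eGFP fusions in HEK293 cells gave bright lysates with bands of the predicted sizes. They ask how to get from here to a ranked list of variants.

**1. Which decision most affects how many proteins can be scored?**

The protein source matters most, and they should start with wheat germ extract. Expect motifs for roughly half of such proteins, against about one in six from human lysate and one in ten from E. coli-based translation. Their bright lysates establish only expression, since preparations that yield nothing often look equally good. Each missing motif leaves that protein's variant effects unknown.

**2. How should they obtain the motifs?**

Clone each insert into an SP6 wheat germ vector with N-terminal eGFP, making both full-length and array-only versions of large proteins. Express by high-yield coupled transcription-translation, allowing 5 µL per selection per cycle.

Load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection. Block beads and plates with BSA for 15 minutes and wash. Capture protein for one hour at room temperature, then wash away extract and template DNA.

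Bind the library for one hour in mild, zinc-supplemented buffer with about 140 mM KCl at pH 7, and wash extensively. Amplify the retained DNA, run one extra cycle with fresh primers and nucleotides, and treat with mung bean nuclease to suppress single-stranded artifacts. Repeat the selection and sequence the pools.

**3. When is a motif ready for ranking variants?**

It is ready when it is enriched and confirmed by an independent assay or, failing that, a replicate. Agreement with the zinc-finger recognition code is supportive but not required. Keep every confirmed motif, because different fingers can recognize different sites, and rank variants by the score difference between alleles.

Retry failures in lysate, and report any that remain as unscored. The wheat germ advantage is approximate and unexplained, so the group can check it by running matched constructs, including known binders, from both sources in one batch and counting reproducible motifs.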